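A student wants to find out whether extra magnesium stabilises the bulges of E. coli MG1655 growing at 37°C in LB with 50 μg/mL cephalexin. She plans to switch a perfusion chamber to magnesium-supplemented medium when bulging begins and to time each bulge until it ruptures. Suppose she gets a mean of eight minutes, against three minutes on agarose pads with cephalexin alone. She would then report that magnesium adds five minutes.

**1. What would that quick subtraction get wrong?**

It would assign the chamber's effect to magnesium. Under these conditions, perfused bulges outlast those on pads on average, with no protective additive at all. Her two numbers cannot show how much of the five minutes, if any, is due to magnesium.

**2. Which measurement does she need?**

She needs a flow-only control, with the same chamber, flow rate and cephalexin, switched at the same stage to medium without the extra magnesium. The magnesium effect is eight minutes minus that control's mean lifetime. Because both runs share the device and handling, only the supplement differs.

**3. How should she handle bulges that come off their cells?**

Flow detaches some bulges, which can then stay intact without growing, and this probably explains the longer lifetimes. She can try scoring detachment separately, noting when each bulge comes away and reporting the detached fraction with each condition's lifetimes. It isn't established that this removes the difference from pads, so she should run the control and report the delay beyond it.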